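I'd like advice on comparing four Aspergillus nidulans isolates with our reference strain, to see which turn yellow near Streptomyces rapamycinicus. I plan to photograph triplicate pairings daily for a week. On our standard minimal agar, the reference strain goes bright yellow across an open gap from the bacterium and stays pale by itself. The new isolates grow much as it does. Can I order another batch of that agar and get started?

A hasty tally of yellow colonies would credit the bacterium with any colour an isolate makes unaided, so grow each isolate alone as well. Your agar is fine. Nutrient-free plates with separate feeding plugs are useful when dense growth seems to leave this response hard to see, but your reference strain already gives obvious colour that needs the bacterium and needs no contact. Order the same medium, keep the spacing constant, and put the reference pairing in every batch. Call an isolate responsive when it yellows before the colonies meet and its solitary counterpart does not.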